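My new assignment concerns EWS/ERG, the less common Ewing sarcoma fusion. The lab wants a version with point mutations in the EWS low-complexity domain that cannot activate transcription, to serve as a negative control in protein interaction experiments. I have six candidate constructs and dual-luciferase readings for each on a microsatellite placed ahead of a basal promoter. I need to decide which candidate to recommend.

The usual choice would be the candidate with the lowest signal, but silence on an isolated repeat does not establish inactivity. An EWS/FLI mutant can be almost silent there, equal wild type on the native promoter, and retain partial activity on endogenous genes. That would make a poor negative control. The evidence is slim and may not extend to EWS/ERG, so I will check directly.

I will test all six on both the isolated NR0B1 repeat and about 1.6 kb of native promoter containing the same allele and the start site. Wild type, empty vector and an EWS-domain deletion will run alongside, with protein levels matched and repeat-free reporters to test repeat dependence.

Dividing firefly/Renilla by its empty-vector value gives F. I will score each reporter separately as (F_candidate − 1)/(F_wild-type − 1). Only a candidate within the deletion control's replicate range on both makes my shortlist.

Before recommending it, I will replace the endogenous fusion with it in EWS/ERG-positive cells and compare target expression with wild-type rescue by RNA sequencing.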